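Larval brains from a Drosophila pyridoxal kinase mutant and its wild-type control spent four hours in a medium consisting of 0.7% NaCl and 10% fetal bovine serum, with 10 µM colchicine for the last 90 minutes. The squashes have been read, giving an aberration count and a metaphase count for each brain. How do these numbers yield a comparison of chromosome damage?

A hasty verdict of unequal arrest would discard sound counts. Colchicine leaves many spindles standing when these mutants are incubated with 1% glucose, and tyrosine helps there. This medium has no added sugar, so both genotypes lose their spindles and tyrosine is unnecessary.

Each arrested cell therefore offers one look at its brain's damage. If cells average r aberrations, M metaphases should contain about A = r × M aberrations, so A / M estimates r. Calculate 100 × A / M for each brain and compare the genotypes as usual.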